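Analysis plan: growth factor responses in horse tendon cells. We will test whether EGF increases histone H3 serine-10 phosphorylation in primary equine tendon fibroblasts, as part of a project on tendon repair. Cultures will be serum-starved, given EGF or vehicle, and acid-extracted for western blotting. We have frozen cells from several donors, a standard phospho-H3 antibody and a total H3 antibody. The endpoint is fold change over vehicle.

The main probe will be an antibody against H3K9me2S10ph, the tail carrying both dimethylated lysine 9 and phosphorylated serine 10. In starved human fibroblasts, the detectable EGF response occurs on these tails, which many conventional H3S10ph antibodies cannot bind. Our standard antibody could therefore miss the whole response while passing positive-control and phosphatase tests.

1. Spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose, adding phosphorylated K9me3 and acetylated versions if available. Test both phospho-antibodies, and require the dual-mark antibody to bind only its target.
2. Starve cultures for about 24 hours. Confirm matching cell cycle profiles between conditions, because mitotic cells are rich in the dual mark.
3. Pilot 750 pM EGF, sampling at 30 minutes and on either side to locate the peak. Choose replicate numbers from the pilot's variability.
4. Block with BSA and establish each antibody's linear range. Run parallel blots for the dual mark, conventional H3S10ph and total H3.
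5. Divide each phospho-signal by total H3, then divide by the mean normalized vehicle value to obtain fold change.
6. Report the marks separately, since intensities from different antibodies are not comparable. Do not infer phosphorylation from H3K9me2 loss, as that pool is far too large to shift measurably.
7. Check whether two hours of pretreatment with the MSK inhibitor SB747651A at 5 µM prevents any rise. If the human pathway applies, MSK2 knockdown should also prevent it, whereas MSK1 knockdown should not. Resolve remaining doubt by mass spectrometry of each modification combination.

The direct evidence comes from one human line at one time point, and results vary between laboratories. Horse cells may induce S10ph alone, so we will examine both marks before calling phosphorylation unchanged. Even two flat blots would not exclude increases at individual promoters.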